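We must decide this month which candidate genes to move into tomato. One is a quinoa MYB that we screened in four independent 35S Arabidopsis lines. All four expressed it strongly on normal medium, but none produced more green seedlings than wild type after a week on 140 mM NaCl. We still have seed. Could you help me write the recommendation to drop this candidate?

Hold that recommendation until you know whether the transcript was present on the salt plates. Salt can reduce expression from a 35S construct, and your screen would then look the same whether or not the protein protects.

Resow the four lines and wild type on 0 and 140 mM NaCl, and harvest at least three independent pools of each within the scoring week. Obtain ΔCt by subtracting the average Ct of salt-stable reference genes from the MYB Ct. The fraction retained is 2^−(ΔCt on salt − ΔCt without salt). Base your decision on the lines with the lowest ΔCt on salt.

If expression stays high, your negative result stands for this assay. If it falls across lines by more than replicate variation, list the candidate as unresolved and test an unrelated reporter with identical promoter and terminator. Should the reporter hold steady, look in the MYB transcript for matches to stress-induced Arabidopsis microRNAs, disrupt them synonymously, and compare new lines, original lines and wild type on both media. Support for that mechanism is thin, so recode only after seeing a drop.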